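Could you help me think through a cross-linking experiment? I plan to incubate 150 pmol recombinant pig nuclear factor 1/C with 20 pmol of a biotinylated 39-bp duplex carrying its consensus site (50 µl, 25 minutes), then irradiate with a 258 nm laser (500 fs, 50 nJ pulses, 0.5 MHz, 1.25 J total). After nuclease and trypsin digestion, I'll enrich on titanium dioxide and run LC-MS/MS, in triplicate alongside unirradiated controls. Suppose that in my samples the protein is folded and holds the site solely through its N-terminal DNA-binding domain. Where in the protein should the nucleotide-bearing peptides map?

I start from the chemistry: 258 nm light excites the bases, whose short-lived excited states react with residues essentially touching them. If I ended up with a misleading map despite clean unirradiated controls, I would suspect something that happens only under the laser.

Could damaged protein unfold or aggregate onto DNA and then cross-link? The dose is substantial, delivered at 25 mW for 50 seconds, so I expect some photodamage. But even with no heat loss, 1.25 J warms 50 µl by only about 6 °C. Protein-protein cross-linking alone adds no nucleotide tag, and with 3 µM protein over 0.4 µM duplex, most sites should already be occupied. Stray contacts would have to rival a domain held continuously against the bases, which seems unlikely given your premise. Damage should mainly cost yield.

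Could I misassign photo-oxidised peptides as adducts? They too would be absent from the controls, but requiring nucleotide-derived fragment ions alongside a good peptide sequence makes that a small risk.

I therefore expect the nucleotide-bearing peptides to map within the N-terminal DNA-binding domain, roughly the first 200 residues, with essentially none in the C-terminal transactivation region. They should mark a few photoreactive base contacts rather than the entire interface.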